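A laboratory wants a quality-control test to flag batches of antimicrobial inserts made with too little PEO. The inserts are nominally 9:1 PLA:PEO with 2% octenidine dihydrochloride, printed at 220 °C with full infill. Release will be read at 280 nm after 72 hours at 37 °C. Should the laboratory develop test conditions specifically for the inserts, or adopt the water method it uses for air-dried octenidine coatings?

Begin by asking what differs between the old method's samples and the new ones. They share an ingredient, but its thermal history is different. A borrowed method carries assumptions about how that ingredient dissolves, and if processing has made it less soluble, the medium becomes the bottleneck. Good and bad products then give the same answer.

In this case the coatings contain unheated salt, whereas the inserts contain drug that has passed through a melt. In water, both a correct insert and one with no PEO at all would release less than about 1%. The test would miss the very fault it exists to catch.

The laboratory should develop its own conditions. Printing at about 220 °C can leave octenidine sparingly soluble in water, although it still kills bacteria. HCl loss may be responsible. A better starting medium is 2 wt% Tween 20, which may also help by wetting the polymer. As a porous mesh, the blend can release nearly all its drug there in three days, and plain PLA roughly a tenth, though solid inserts may be slower.

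First expose some drug to the full manufacturing heat history, and determine its solubility in the Tween solution at 37 °C. Set the volume to at least three times the drug load divided by that solubility, starting from 20 mL. Then run inserts deliberately made low in PEO, with drug-free blanks and standards in Tween, before fixing the acceptance limit.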